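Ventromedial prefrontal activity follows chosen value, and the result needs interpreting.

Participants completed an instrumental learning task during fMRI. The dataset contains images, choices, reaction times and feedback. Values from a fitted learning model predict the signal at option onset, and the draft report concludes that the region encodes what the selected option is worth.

The effect may reflect unmeasured confidence, which accompanies both high chosen values and stronger activity here. Reaction times and accuracy are inadequate substitutes for asking.

Rerun with a 50–100% confidence rating between each choice and its feedback. Put rating and value on one onset regressor pooled across conditions, with serial orthogonalisation off. Z-score each per participant and run to make the slopes comparable. Within an independent mask, test both against zero and against each other. Report value coding beyond confidence only if value remains significant. Rating may itself alter processing, so apply the conclusion cautiously to the original scans.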